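A pharmacologist might assume that a tenth as much receptor gives a tenth as much signal. With US28, which is active without any ligand, it gives about half. Probably a small amount of receptor is enough to bring the downstream machinery close to its limit.

Yeast geneticists meet something similar when growth depends on splicing an intron out of a marker gene. Cells can form colonies on an amount of product that a blot hardly detects. In each case, much of the normal activity adds little to the visible result.

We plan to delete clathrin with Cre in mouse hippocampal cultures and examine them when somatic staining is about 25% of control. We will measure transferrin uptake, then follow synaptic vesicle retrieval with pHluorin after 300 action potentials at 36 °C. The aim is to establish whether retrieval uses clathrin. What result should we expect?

Clathrin corresponds to the receptor or spliced product, and retrieval to the signal or growth. We should therefore suspect that retrieval will understate the loss and make clathrin look dispensable. The analogies cannot supply the threshold, or say which assay will fail first.

In these neurons, expect transferrin uptake near a quarter of control, with retrieval possibly almost untouched. At about an eighth of normal clathrin, retrieval can slow severalfold, and neither warmth nor strong stimulation can be relied on to prevent it. Because laboratories have obtained differing results, verify this locally. Continue sampling daily to at least 90% loss, measuring clathrin each time. Normalise each pHluorin trace to its own peak above baseline, and plot the initial decay slope and transferrin uptake against residual protein before inferring independence.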